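Letting a mouse watch others receive a tone and a shock is meant to strengthen its own later fear learning. Housing the observer alone from the day before might seem helpful, but in C57BL/6J mice it weakens that learning, for reasons nobody has established.

Diatoms have a past too. When bacteria are used to pass them DNA, cells raised with a dash of nutrient broth give more colonies, possibly because their physiology changes. Both outcomes are partly settled before the procedure starts.

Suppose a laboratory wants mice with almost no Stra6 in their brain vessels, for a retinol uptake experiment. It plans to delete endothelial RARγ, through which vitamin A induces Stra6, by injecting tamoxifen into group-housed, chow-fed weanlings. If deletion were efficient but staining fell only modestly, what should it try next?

Here too, the procedure comes after a formative period, with diet in place of housing or broth. Chow has abundant vitamin A, so Stra6 is induced before the first injection. It then persists for weeks, probably as existing protein. The laboratory might blame a second receptor and abandon a useful mouse line, and even a seven-week wait leaves substantial staining.

The next attempt should remove the receptor before the gene is induced. Give pregnant females vitamin A-free food from embryonic day 14, and keep their pups on it, monitoring health. Inject 2 mg tamoxifen on three consecutive days at four weeks. From five weeks, feed both genotypes 14,000 IU/kg. At six, confirm that controls stain strongly and knockouts barely at all, then measure uptake.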